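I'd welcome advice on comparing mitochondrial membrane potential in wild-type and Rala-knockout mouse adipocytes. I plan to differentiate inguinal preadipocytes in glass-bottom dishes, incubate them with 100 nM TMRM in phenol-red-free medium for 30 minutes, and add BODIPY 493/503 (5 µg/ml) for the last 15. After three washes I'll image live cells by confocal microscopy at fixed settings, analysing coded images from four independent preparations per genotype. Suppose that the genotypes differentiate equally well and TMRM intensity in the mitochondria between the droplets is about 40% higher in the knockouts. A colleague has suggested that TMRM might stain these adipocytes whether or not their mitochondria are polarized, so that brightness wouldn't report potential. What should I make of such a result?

I start with the dye in the medium. TMRM is a lipophilic cation that crosses the plasma membrane and then concentrates in the matrix, roughly tenfold for every 60 mV. Could enough lodge in lipid or bind membranes regardless of potential, as your colleague suggests? Some will, but polarized mitochondria concentrate it hundreds of times over the cytosol, and the charged dye has much less affinity for triglyceride than neutral BODIPY does. You are also measuring between droplets in equally differentiated cells. To explain the result, that minor background would have to differ between genotypes by 40% of the entire wild-type signal, which is unlikely.

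Next I follow the dye through the washes. Once external TMRM is removed, it gradually leaks out, so a consistently longer wait for one genotype could matter. With comparable handling over four preparations, I would expect mostly scatter. At 100 nM there may also be some self-quenching in the matrix, but that would tend to compress a difference.

Finally, the light has to become a pixel value. BODIPY is bright, but it sits mainly in droplets and is barely excited by the TMRM laser line, so sequential acquisition should keep it out. Thicker or more crowded mitochondria can fill more of each voxel and look brighter, which could affect the size of the difference. Measuring within resolved mitochondria limits this much better than averaging whole cells would.

I would read the result as a higher mitochondrial membrane potential in the knockouts. It does not mean 40% more voltage, since a 1.4-fold accumulation corresponds to roughly 9 mV, assuming a linear signal and similar plasma membrane potentials. Keep the interval from washing to imaging matched, and add FCCP to a dish of each genotype to answer your colleague directly. I expect the mitochondrial signal to collapse to a similar low floor in both.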